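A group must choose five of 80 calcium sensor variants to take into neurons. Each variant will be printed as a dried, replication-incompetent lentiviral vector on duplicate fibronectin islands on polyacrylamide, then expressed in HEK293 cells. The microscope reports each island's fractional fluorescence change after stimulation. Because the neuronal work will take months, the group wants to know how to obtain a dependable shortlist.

An island's light is the sum of its cells' light. If a fraction c of its baseline fluorescence comes from foreign variants with baseline-weighted response N, and its own variant has response R, then

measured response = (1 − c)R + cN.

The error is c(N − R). An excellent sensor among poor neighbours is marked down, and longer recording cannot remove that bias. A dependable ranking therefore needs a small c, which depends on seeding.

Dried vector appears to remain mostly on its spot. Rinses intended to lower c can raise it, perhaps by transporting vector or barely attached cells. Consequently, put cells in complete medium directly on the unwashed array, wait 30 minutes at room temperature, and incubate without replacing the liquid.

Image two to three days later. Before ranking, check agreement between duplicates and down-weight pixels whose time courses disagree with their island's. The size of the rinse penalty is unknown, so also print vector-free islands and use their fraction of fluorescent cells to judge how much mixing remains.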